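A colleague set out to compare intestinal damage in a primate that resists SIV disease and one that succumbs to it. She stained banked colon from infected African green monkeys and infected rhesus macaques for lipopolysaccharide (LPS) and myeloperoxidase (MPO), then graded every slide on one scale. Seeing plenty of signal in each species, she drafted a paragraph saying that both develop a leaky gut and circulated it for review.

Colonic LPS and MPO start from different levels in different species. Green monkeys that have never been infected show more of both than healthy rhesus and can look like rhesus with chronic SIV. Even so, their epithelium is continuous and their peripheral nodes hold almost no LPS. These stains record uptake, retention and resident cells along with leakage, so the draft may be describing normal green monkey tissue as diseased.

The essential revision is to add uninfected animals of each species for every tissue examined. The chronically infected rhesus can serve as the positive control. She should replace the grades with 100 × positive area / tissue area for LPS-core and MPO, averaged over about 9–12 fields at 200× per animal. The question then becomes whether infection moves either species from its own baseline by more than its animals ordinarily vary.

A claim of leakiness also needs a look at the barrier itself. She should stain claudin-3, trace three or four stitched lengths of epithelium at 100×, and calculate 100 × damaged length / total length.

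Next, she should find out how far microbial material travels. Polyclonal anti-E. coli provides a second marker, which is sparse in green monkey colon even where LPS is plentiful. Both microbial stains should go on a distant node, such as the axillary. Plasma LPS, soluble CD14 and intestinal fatty acid-binding protein, ideally paired within animals, provide the last check.

Her conclusion holds only where staining rises above baseline with epithelial breaks and microbial products in distant nodes. High, unchanged staining with an intact lining and clean nodes should be reported as local containment.

Evidence for the green monkey baseline is narrow, and diet, microbiota or staining batch could contribute to the species gap. Staining her own healthy controls side by side will show whether it applies to her material.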